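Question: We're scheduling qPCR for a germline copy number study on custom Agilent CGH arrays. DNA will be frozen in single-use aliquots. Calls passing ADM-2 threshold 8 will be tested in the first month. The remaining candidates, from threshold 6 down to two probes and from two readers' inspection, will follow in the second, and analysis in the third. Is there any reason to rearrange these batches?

Best answer: Most people would ask whether the DNA will deteriorate while waiting, but frozen single-use aliquots will easily last.

What caught my eye was a fixed score sorting candidates ahead of independent testing. When a score rewards something that certain true cases lack, those cases collect below the line. ADM-2 rewards length, so real variants covering a few probes often miss 8 while long, shallow artifacts pass. Discarding everything below 8 can cost half the true calls and make short variants seem scarce.

That loss requires the low scorers to be thrown away, however, and yours all reach qPCR before analysis begins. A three-probe deletion scoring 6.5 simply gets confirmed a month later. Your final list will be the same wherever you divide the queue, so keep threshold 8 for the first batch and book both months as planned.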